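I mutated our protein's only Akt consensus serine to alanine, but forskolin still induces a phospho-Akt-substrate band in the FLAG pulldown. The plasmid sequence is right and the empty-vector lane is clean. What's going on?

Most likely, PKA is phosphorylating one or more other sites that the antibody also recognizes. Forskolin raises cAMP, and PKA and Akt both favor arginines upstream of the target residue. Akt-substrate antibodies can bind sites with arginine at minus 3 even without the minus 5 arginine of the full Akt consensus, so your motif search could have missed them.

There are three explanations worth considering, in order of likelihood:

- The signal comes from PKA sites elsewhere on your protein. Rescan for serines and threonines with arginine at minus 3, prioritizing conserved ones with another basic residue at minus 2. Check PhosphoSitePlus, then mutate the best candidates in your existing alanine background. Any remaining site can sustain the band, so combine substitutions until induction reaches background, and check that the protein still functions.
- The band is a similarly sized binding partner, which would also be absent from the empty-vector lane. Heat the lysate in 1% SDS, dilute tenfold in Triton buffer and repeat the pulldown. If the band disappears while FLAG recovery holds, pursue the partner.
- Another basophilic kinase, such as RSK or S6K, is activated downstream of cAMP. If PKA inhibition fails, try a MEK inhibitor or rapamycin, respectively.

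I would next treat wild type and mutant with vehicle, forskolin (10 µM, 15 minutes), and forskolin after 30 to 60 minutes with either H89 (10 µM) or MK-2206 (1 µM). Include insulin (100 nM, 15 minutes) as an Akt stimulus. Probe duplicate blots with the Akt-substrate and PKA-substrate antibodies, normalize to FLAG, and check phospho-VASP Ser157 and phospho-Akt Ser473 in the inputs.

A band that is blocked by H89 but survives MK-2206 points to PKA. H89 also inhibits related kinases, so confirm by coexpressing the PKA inhibitor PKI. Your original serine may still be phosphorylated in wild type, since PKA can also use an Akt consensus site. Test it with a site-specific antibody validated against your mutant, or restore it alone in the combined mutant. If it is a real Akt site, insulin should induce a signal that drops in the mutant.

If there are too many candidates, or the combined mutants retain the signal, send untreated and forskolin-treated pulldowns for phosphosite mapping by mass spectrometry.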